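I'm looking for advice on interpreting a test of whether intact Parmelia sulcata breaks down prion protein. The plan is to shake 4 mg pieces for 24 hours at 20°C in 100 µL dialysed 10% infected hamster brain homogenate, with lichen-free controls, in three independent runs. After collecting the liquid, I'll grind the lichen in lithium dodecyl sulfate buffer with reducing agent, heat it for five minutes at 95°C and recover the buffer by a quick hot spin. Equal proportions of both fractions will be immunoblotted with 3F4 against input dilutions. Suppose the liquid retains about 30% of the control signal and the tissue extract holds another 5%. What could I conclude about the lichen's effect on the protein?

The two fractions together contain about 35% of the control signal, leaving 65% to explain. The main alternative to breakdown is uptake by the lichen. A 4 mg piece absorbs roughly 5 to 10 µL, far too little to remove that much by soaking alone. Binding could remove more, but grinding and heating in reducing detergent should release most adsorbed protein, including prion aggregates. For uptake to explain everything, extraction would have to recover only 5 of the 70 percentage points removed, or about 7%. That is unlikely under these conditions, especially with roughly 1 mg of brain protein competing for any irreversible binding sites. Recovery after brief contact with lichen would provide a useful check.

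Brain proteases and losses to tube walls also operate in the lichen-free controls, so they should contribute little to the difference, and the input dilutions show whether band intensity tracks amount.

The reasonable conclusion is that the lichen reduces detectable prion protein by about two-thirds in 24 hours, most likely through degradation, with only a little recoverable from the tissue. This measures loss of protein bearing the 3F4 epitope. It does not establish the mechanism or reduced infectivity, and a claim specifically about the protease-resistant form requires proteinase K treatment before blotting.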